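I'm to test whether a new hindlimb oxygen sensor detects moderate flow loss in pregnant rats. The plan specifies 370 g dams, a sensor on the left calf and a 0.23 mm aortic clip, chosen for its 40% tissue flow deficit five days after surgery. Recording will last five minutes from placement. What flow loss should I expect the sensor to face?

The rating and my recording belong to different times, and differences often narrow as a response runs on. A weak T cell receptor can match a strong one overnight because the activation marker they induce levels off, though they differ at four hours.

Here the narrowing probably comes from compensation over those five days. My sensor would face a much larger loss, and I might pass a device that misses moderate ones.

The limited measurements put this clip's immediate cut in distal aortic flow near 85%. I'll try 0.43 mm instead, aiming for 35–40%. With a transit-time probe below the clip, I'll compare ten baseline minutes with five clipped ones, then move towards 0.38 or 0.48 mm as needed.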